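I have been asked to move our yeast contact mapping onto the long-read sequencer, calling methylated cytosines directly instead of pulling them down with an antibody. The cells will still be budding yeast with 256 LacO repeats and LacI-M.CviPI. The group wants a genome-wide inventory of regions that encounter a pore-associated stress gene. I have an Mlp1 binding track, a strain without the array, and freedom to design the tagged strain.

A methylation map records only the places the enzyme could reach in the living cell. Beside a pore attachment, that reach is probably short because the chromatin is pinned. Changing the sequencer cannot recover marks that were never deposited.

So the strain design comes before any decisions about flow cells. Putting the repeats right against the gene is tempting, but within about 3 kb of its anchor I should expect a severalfold loss of distant partners, possibly more than tenfold, relative to 6–9 kb.

I will mark the Mlp1 peaks on both sides and pick an insertion whose nearest peak is 7–9 kb away. I won't go much farther, since the partners would increasingly be regions away from pores. After about two hours of weak induction, I'll compare methylation in each nucleosome-depleted region with the array-free strain. Cutoffs for antibody read counts will need rethinking for direct calls.

The best spacing is only roughly known. I can check it by running a close insertion alongside, judging the pair by distant sites, since both should show well-methylated flanks.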